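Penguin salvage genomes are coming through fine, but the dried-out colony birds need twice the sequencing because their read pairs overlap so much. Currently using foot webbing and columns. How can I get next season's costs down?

Your most dependable saving is to sequence the dried birds separately with shorter reads. Heavy overlap means the inserts are short, so you're paying to read the same bases twice. With 150 bp inserts, a 2 × 150 run yields only half its nominal coverage, whereas 2 × 75 wastes very little. Compare quotes per unique mapped gigabase, though, because a large shared 2 × 150 run can still be cheaper.

Then see whether you can get longer inserts. Run a few existing extracts on a TapeStation and compare them with their mapped insert sizes.

- If the extracts are much longer than the inserts, the prep is over-fragmenting them. Reduce fragmentation, or skip it when most DNA is already below about 500 bp. Cores often apply one setting to every sample, so ask.
- If there's a broad smear with plenty above 300 bp, try a more selective bead cleanup on the library, starting around 0.7 to 0.8×. Increase the input too, since discarding short molecules can trade overlap for duplicates.
- If the extracts are uniformly short, change tissue. Webbing is thin and exposed to sun and repeated wetting, so dense bone from the femur or tibiotarsus may do better. Clean off the surface, powder 50 to 100 mg without heating it, and digest in 0.5 M EDTA with proteinase K before silica purification.

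I'd keep the columns, since they readily recover DNA far longer than these inserts and another kit won't undo breaks that happened in the carcass.

Before next season, compare webbing and bone from four or five birds, with a few million read pairs per library. If deep breast muscle remains, include some, frozen at −20 °C without ethanol. Sheltered muscle can give less DNA but longer fragments than skin in mummified dolphins, though this varies and may not hold in birds. Look at insert size and the percentage mapping to penguin, because longer DNA from a weathered carcass can be microbial. If neither saves enough to cover the extra labour, stay with webbing, choose the freshest or most sheltered carcasses, and screen libraries shallowly so that only the best get deep sequencing.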